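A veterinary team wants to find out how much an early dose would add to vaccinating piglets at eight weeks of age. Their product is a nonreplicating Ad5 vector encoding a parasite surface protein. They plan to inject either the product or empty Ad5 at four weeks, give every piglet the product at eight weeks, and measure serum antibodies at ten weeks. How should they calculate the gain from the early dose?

The control piglets meet Ad5 before their Ad5 vaccination. In mice, that usually depresses responses, although labs' results vary, so it is a risk to check in pigs.

Call the mean log titer after buffer then product B. Earlier vector changes it to C = B + vector effect. Earlier product gives A = C + antigen effect. Thus the planned A−C omits the vector effect, overstating the gain whenever that effect is negative.

Enroll buffer-first piglets, estimate C−B with a two-sided confidence interval, and calculate the gain as A−B.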